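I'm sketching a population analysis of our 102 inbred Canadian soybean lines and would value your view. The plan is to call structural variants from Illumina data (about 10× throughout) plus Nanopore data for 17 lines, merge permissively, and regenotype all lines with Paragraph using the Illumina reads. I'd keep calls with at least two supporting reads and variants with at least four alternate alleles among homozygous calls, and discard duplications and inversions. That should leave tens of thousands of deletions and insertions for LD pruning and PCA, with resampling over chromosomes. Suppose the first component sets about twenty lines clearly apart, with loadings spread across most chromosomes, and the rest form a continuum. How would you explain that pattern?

A structural variant must first be discovered, then genotyped, then survive filtering before it can influence the PCA. Discovery favours variants carried by the 17 Nanopore lines, especially insertions that short reads miss. This could set those lines apart if discovery were treated as presence. Here, however, every candidate is regenotyped in every line from comparable Illumina data. Uneven discovery can stretch or compress distances, but is unlikely to create a distinct group.

Permissive merging admits false candidates, and 10× coverage in a repetitive genome produces missed and incorrect genotypes. Many false candidates then fail the read-support and allele-count filters, while inbreeding makes the true genotypes mostly homozygous and easier to call. Remaining errors would have to recur in the same twenty lines across many loci to dominate the first component. With similar depth and one genotyping procedure, they should mostly add noise. A strong library batch difference could act consistently, but nothing described suggests one, and plotting scores against missingness, insert size and Nanopore membership would readily expose it.

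Discarding duplications and inversions loses some information without favouring particular lines. LD pruning limits the influence of long haplotypes, and loadings across most chromosomes argue against a single introgression or rearrangement.

The likeliest explanation is therefore real population structure. About twenty lines share genome-wide ancestry distinct from the rest, plausibly through different founders or a separate breeding pool, while the continuum reflects intercrossing and graded relatedness among the others. Stability under chromosome resampling would reinforce this reading, and pedigrees, maturity groups and end-use records would help identify the group's origin.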